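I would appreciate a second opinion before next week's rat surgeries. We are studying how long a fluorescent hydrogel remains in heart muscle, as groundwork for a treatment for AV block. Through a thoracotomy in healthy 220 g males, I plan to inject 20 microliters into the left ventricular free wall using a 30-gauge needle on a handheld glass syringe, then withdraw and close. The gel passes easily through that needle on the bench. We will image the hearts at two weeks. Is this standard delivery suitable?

Yes, go ahead with the ordinary injection. Needle entry becomes a particular hazard in rat hearts when electrosurgical current is passed through it, as in AV node ablation. The heated tissue grips the shaft and tears during removal, and the animal may bleed out. That operation is better done with a polished, blunt tip of about 0.8 mm resting between the fat pad and aorta.

Your needle is on a glass syringe and carries no current, so nothing will coagulate tissue onto it. You also need to enter the wall to deposit the gel.

Insert at a shallow angle, avoiding visible coronary vessels and the ventricular cavity. Inject slowly, pause briefly to limit backflow and withdraw along the same track. Press gently with a swab if the site oozes, and close once it is dry. Provide your usual analgesia and postoperative monitoring.

Outcomes of rat cardiac procedures are mixed across labs, so confirm hemostasis, recovery and gel placement in your first few animals before doing the rest.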